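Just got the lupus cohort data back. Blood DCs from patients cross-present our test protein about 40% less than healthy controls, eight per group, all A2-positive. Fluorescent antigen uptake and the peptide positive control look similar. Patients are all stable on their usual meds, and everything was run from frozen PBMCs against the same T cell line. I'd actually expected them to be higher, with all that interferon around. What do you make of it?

My first suspect is the medication, especially hydroxychloroquine. Most stable lupus patients take it, and it accumulates in endosomes and lysosomes, where it could alter processing while leaving uptake intact. The direction isn't a given, since brief chloroquine exposure can boost cross-presentation, but a drop would fit if your protein needs acid proteases. Hydroxychloroquine and steroids can also dampen interferon production, so these patients may have less than you expect.

I'd consider three other explanations, in this order.

- Your DC mix may differ. Lupus and steroids both alter circulating subsets, and fewer cDC1s could lower the response without any defect per cell. Stain for CD141, CD1c and CD123, and compare equal numbers of sorted cells if proportions differ.
- The peptide control may be saturated, hiding a general weakness in stimulation. Titrate it from about 1 pM to 1 µM and stain for HLA-A2 and CD86. A shifted curve would point beyond processing.
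- Patient cells may tolerate freezing less well. Check recovery and annexin V after the antigen incubation as well as at thaw, and compare a few fresh samples if they differ. Check time from bleed to freezing too.

Start with the charts, since that costs no cells. Plot each patient's result against hydroxychloroquine dose (ideally the whole blood level), steroid dose, other immunosuppressants and disease activity. Eight patients will only give you a hint. One more thaw can cover the staining and titration, with monocyte SIGLEC1 added as a readout of interferon exposure.

Next, treat healthy DCs overnight with about 1, 3 and 10 µM hydroxychloroquine, with and without interferon alpha, and test protein alongside limiting peptide. Stain these for HLA-A2 too before blaming processing, since chloroquine can lower it on cultured DCs and hydroxychloroquine might do the same. Reproducing the drop in presentation would support a drug effect, though a negative result wouldn't exclude months of exposure. The stronger test is to recruit untreated patients, or people taking hydroxychloroquine for something else. Skipping a dose won't help, because its half-life is weeks.

For now, I'd describe this as reduced cross-presentation in treated lupus patients.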